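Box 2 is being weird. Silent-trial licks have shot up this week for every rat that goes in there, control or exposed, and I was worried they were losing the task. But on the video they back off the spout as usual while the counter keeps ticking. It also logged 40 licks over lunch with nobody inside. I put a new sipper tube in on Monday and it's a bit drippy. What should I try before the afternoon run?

The drippy sipper is almost certainly causing false counts, since water can bridge a contact sensor or trip an optical beam. Forty licks in an empty box clears the rats.

Try these in order:

- Refit the old sipper, or a matching spare, and check the stopper for cracks or a poor seal. Dry the spout, holder, floor bars and connectors thoroughly.
- If it still counts when dry, check what was disturbed on Monday. The tube should sit at its original depth, clear of metal walls and any beam, with its lead firmly attached. Wash off any residue with distilled water, dry again, and reset the baseline if the sensor is capacitive.
- If that fails, swap the cable and then the lickometer with those from a good box to see which one the fault follows.

Before loading a rat, run the empty box for 15 minutes with a full bottle and the usual sounds. You want zero counts. Then make 20 test contacts with the shocker off, completing the circuit to the floor if needed, and check that you get 20. If it fails, use the other boxes today.

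Flag all Box 2 data since Monday and exclude whatever you can't rescore from video. If licks trigger shocks, check whether rats were shocked after backing off, as those animals may need a refresher.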